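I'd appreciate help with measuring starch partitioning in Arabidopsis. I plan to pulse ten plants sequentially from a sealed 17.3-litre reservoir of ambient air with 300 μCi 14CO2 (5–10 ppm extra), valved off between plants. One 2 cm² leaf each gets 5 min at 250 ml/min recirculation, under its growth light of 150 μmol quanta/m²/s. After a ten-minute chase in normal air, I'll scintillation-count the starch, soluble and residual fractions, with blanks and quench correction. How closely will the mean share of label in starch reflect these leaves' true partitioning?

It should closely reflect how these leaves partition newly fixed carbon, within ordinary plant-to-plant and extraction variation.

Reusing a closed reservoir raises the question of whether later plants get less CO2, but yours holds roughly 300 μmol. At an estimated 7 μmol/m²/s, a 2 cm² leaf fixes about 0.4 μmol in five minutes, so all ten remove only 1–2%. That is too little to shift partitioning, and expressing starch as a share of total recovered label cancels small differences in uptake.

The added CO2 is negligible, the light matches growth conditions, and ten minutes lets most label clear the Calvin cycle while little is exported. Go ahead as planned.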